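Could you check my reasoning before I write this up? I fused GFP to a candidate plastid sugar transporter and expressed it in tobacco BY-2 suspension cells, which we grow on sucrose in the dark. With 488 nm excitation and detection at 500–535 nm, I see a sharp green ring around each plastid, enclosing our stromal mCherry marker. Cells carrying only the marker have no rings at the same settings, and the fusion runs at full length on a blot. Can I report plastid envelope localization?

The usual approach is to read a green ring as envelope GFP, and its flaw appears in cells with chloroplasts. Their autofluorescence can outline the organelle in the green channel even though chlorophyll's emission peaks in the red. In those cells, you would need lifetime or spectral measurements to identify the ring as GFP before assigning a location.

Your dark-grown BY-2 cells, however, have nongreen plastids with no developed photosynthetic membranes. That source of false rings is absent, as your marker-only cells also indicate, so go ahead with the ordinary analysis.

1. Collect unsaturated optical sections through the middle of plastids from independent transformations.
2. Draw intensity profiles across them, and confirm that the two green peaks flank the stromal mCherry signal.
3. Present the images beside the marker-only control, using identical display settings, and include the blot.

You can report that the fusion localizes to the plastid envelope in BY-2 cells. Leave open whether it occupies the inner or outer membrane, because confocal imaging cannot resolve the two.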